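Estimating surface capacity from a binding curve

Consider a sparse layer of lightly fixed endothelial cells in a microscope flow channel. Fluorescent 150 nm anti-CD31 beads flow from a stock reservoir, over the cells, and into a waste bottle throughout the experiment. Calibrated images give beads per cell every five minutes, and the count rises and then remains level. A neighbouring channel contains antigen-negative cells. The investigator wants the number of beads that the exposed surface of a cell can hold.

Before treating a plateau as capacity, ask whether the supply of usable beads could have run out. This is a concern when cells sit in one fixed volume of suspension. Loading can then stop at around half of capacity with nearly all beads still free, possibly because only a minority carry enough well-oriented antibody. In that setting, the suspension should be replaced repeatedly until the load no longer increases.

Here the beads pass over the cells once and go to waste. The cells are always receiving unused stock, including its best binders, and the count stays level even as these arrive. Exhaustion of the suspension cannot explain the plateau, so the standard analysis applies.

1. Correct the images for fluorescence from the channel and from beads passing through it, using cell-free regions.
2. Convert the corrected intensity of each cell to a bead count with the single-bead calibration.
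3. Subtract the mean count on antigen-negative cells at each time point. Nonspecific attachment accumulates, so one initial blank is insufficient.
4. Fit b(t) = A(1 − exp(−kt)), where b is the specific count per cell, t is the time since the beads reached the channel, A is the plateau, and k is an observed rate constant.
5. Inspect the residuals for systematic trends, and confirm that the recording extends well into the level region. At t = 3/k, the model has reached about 95% of A.
6. Repeat with independent cell preparations, and report the mean of A and its spread, together with bead size, concentration, flow rate, temperature and fixation conditions.

The value of A is the capacity of the exposed surface for these beads under those conditions. It excludes the membrane facing the glass, which the beads cannot readily reach. Separate rounds of loading are unnecessary, because the flow has renewed the beads throughout the measurement.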